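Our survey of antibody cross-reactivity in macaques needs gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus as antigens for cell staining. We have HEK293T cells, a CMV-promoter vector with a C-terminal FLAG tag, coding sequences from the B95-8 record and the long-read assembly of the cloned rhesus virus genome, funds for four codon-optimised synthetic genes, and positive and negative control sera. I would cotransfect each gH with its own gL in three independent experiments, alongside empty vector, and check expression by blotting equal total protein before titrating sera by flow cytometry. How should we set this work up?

Four genes buy us exactly two complexes, so we have no spare synthesis if a sequence is wrong. Is that likely? B95-8 carries a large deletion, but it spares gH and gL. An error in the rhesus sequence would be costly, yet a long-read assembly of a cloned genome is a reasonable source, and its likeliest fault, a frameshift, would be obvious when we translate the sequence for codon optimisation.

Next, gH needs gL to leave the endoplasmic reticulum efficiently. With much too little gL, we would accumulate gH inside the cells, whereas a modest excess should do little harm. Equal plasmid masses should supply enough of the smaller partner, and pairing each gH with its own gL avoids a species mismatch. Much more DNA or a much longer incubation would mostly give us unhealthy, sticky cells. Macaque antibodies against HEK293T cells themselves will show up with empty vector.

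What sets the staining signal? In dilute serum it is mainly the available antibody, but in concentrated serum it is the amount of surface antigen. If one complex reaches the surface less efficiently, we could mistake that for weak cross-reactivity. The blot includes intracellular protein, and positive sera need not recognise both complexes equally, so neither settles this. Fortunately, the tag on gH will be cytoplasmic while the tag on gL will face outward, held there by gH. It should therefore report surface complex, though its accessibility could differ somewhat between the viruses.

We should order the four genes and run the three cotransfections as proposed, harvesting without trypsin at about 48 hours. From each, we will also stain an aliquot of live, intact cells with anti-FLAG, and read the background-subtracted serum titrations against that measure of surface display.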